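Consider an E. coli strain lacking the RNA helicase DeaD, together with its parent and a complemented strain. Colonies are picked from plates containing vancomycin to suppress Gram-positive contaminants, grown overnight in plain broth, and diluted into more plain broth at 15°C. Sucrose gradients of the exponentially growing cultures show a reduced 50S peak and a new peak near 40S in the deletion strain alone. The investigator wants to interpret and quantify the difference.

Before interpreting a peak between the subunits, ask what the cells were experiencing in the hours before harvest. Inhibitory vancomycin lasting about a doubling in the cold can give rise to a 40S particle, conceivably through lysis. In drug-treated cultures, therefore, a peak must be identified by its onset, contents and capacity to mature.

In this example, the antibiotic was confined to the plates. The harvested cells grew for many generations without it, so drug injury cannot account for their profile. The conventional reading applies. Loss of a known assembly factor, depletion of 50S, accumulation of a slower particle and rescue by complementation together indicate defective large-subunit assembly.

To quantify the defect, load equal A260 units, subtract the baseline and integrate the 30S, 40S, 50S and 70S regions with the same boundaries for all strains. Divide each area by the total ribosomal area, and report the mean and spread across independent cultures. The parent and complemented strain are the appropriate controls, and an antibiotic time course would add nothing.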